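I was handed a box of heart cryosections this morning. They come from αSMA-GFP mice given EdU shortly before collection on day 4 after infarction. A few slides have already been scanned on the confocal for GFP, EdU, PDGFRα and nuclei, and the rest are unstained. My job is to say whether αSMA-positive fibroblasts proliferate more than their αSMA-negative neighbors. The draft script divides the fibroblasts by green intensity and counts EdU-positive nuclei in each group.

The script assumes that a cell without GFP has no αSMA. I cannot assume that while the gene is switching on. In a four-day infarct, green cells are mostly genuine, but something like four fifths of αSMA-positive cells can remain dark. A microscope will misclassify them just as a sorter would. That could pull my two EdU rates together, and the green minority might divide at an atypical rate.

I will start by staining spare sections for GFP and αSMA together. I need to restrict counting to fibroblasts and exclude immune, endothelial and mural cells, taking particular care around vessel walls. Thresholds will come from identically handled injured nontransgenic sections, uninjured heart and controls missing one label each. I will use z-stacks to avoid crediting a cell with its neighbor's actin.

Next I need three fractions for each heart. Sensitivity, s, is double-positive cells over αSMA-positive cells. Purity, v, is double-positive cells over green cells. Prevalence, p, is αSMA-positive cells over all fibroblasts. The misclassified share of the dark group is then c = p(1 − s)/(1 − ps/v). Good purity alone would tell me little about that group.

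I will keep the script only if s and v exceed 90% and c stays under 10%, which are practical guides. Otherwise, I will classify by αSMA antibody and leave green cells out of the negative group. Since the tissue is already fixed, this costs only more staining and scanning.

Day 10 hearts should show better than 90% agreement both ways, but they would need validating and would answer a different question about proliferation. I will stay with day 4.

Finally, I will inspect the negative group for missed αSMA staining and compare EdU rates within each mouse. Reporter delay is only the likely explanation, and the evidence is narrow, so I will report my own agreement counts alongside the result.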